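Picture a PCR band of perfectly normal size, from a fruit fly whose transposon has just been excised. A geneticist hunting deletions would bin that line. Yet such a fly can lack any detectable protein from the gene, possibly through a small regulatory lesion well outside the amplified stretch.

Now picture a cytometer counting Thetis cells, immune cells in mouse lymph nodes. The customary gate demands the factor RORγt, but one subset makes so little that many of its members fall outside. Each test mistakes a common feature of its target for a necessary one.

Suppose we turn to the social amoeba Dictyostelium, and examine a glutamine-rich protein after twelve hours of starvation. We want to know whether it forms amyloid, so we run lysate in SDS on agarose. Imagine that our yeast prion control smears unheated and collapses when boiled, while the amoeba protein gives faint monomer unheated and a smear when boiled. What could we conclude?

You may want to reject it for failing to match the control. But that match is our normal band, our gate, and insisting on it could cost us an especially stable amyloid.

There is slender but direct precedent in yeast: amyloid can partly outlast boiling, and even require it to enter the gel, probably because huge assemblies must first be fragmented. For an amoeba, we can only suspect the same.

So score both lanes, let a smear in either count, and record a provisional positive. Then examine the cells. Amyloid assemblies should bind thioflavin T and survive ten minutes in 10% hexanediol with a permeabilizing agent.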